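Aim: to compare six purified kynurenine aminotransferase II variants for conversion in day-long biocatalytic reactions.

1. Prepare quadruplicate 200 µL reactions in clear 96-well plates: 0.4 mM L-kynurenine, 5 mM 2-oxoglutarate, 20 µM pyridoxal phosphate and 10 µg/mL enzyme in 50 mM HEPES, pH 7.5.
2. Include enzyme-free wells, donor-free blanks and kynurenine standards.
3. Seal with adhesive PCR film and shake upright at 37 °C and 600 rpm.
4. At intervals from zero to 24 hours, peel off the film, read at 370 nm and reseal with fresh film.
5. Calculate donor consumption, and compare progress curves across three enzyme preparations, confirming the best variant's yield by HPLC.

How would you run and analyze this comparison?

Following a reaction by donor loss requires that the donor disappear only through catalysis. A day of warm shaking with repeated unsealing would be hazardous for volatile or hydrophobic compounds, which can escape or enter the adhesive. Kynurenine, however, is a polar amino acid, and 2-oxoglutarate, glutamate and kynurenate are charged at pH 7.5, so such losses are unlikely. Modest water loss also matters little, since the rising concentration is largely offset by the shorter vertical light path.

Spectral overlap is another possibility. Kynurenine should give a starting absorbance of roughly 0.9 in these wells, while kynurenic acid absorbs mainly near 330 to 345 nm and contributes little at 370 nm. Pyridoxal phosphate does absorb there, and its spectrum changes during turnover, but it is present at only one twentieth of the donor concentration. Donor-free blanks cover most of that background, and enzyme-free wells reveal spontaneous or cofactor-driven donor loss.

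Equilibrium could make different transaminases stop at the same conversion, but here the initial keto acid cyclizes essentially irreversibly, and the acceptor is in more than twelvefold excess. At no more than 0.4 mM, kynurenate should remain dissolved. Several variants might reach completion before 24 hours, yet the progress curves would still distinguish them by how quickly they get there. Any inactivation during shaking is part of the performance being compared.

None of these risks seems likely to distort the ranking, so the comparison can go ahead as planned with good confidence. Blank-corrected readings should be converted using the standards, with consumption calculated against time-matched enzyme-free wells and the curves compared for speed and final conversion across the three preparations. The planned HPLC measurement will establish whether the best variant's donor consumption corresponds to product.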